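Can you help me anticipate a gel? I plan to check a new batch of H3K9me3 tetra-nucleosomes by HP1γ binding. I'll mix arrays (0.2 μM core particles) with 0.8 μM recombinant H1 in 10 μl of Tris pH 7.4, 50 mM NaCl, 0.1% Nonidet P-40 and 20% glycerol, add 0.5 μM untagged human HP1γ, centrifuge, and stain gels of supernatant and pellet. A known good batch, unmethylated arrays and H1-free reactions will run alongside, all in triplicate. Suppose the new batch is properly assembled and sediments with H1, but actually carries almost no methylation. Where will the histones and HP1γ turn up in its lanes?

The detail that stands out is the four H1 molecules per nucleosome. That excess condenses the arrays and makes them sediment whether or not H3K9 is methylated, so the question is whether it could also drag HP1γ down and make a bad batch look good.

That would require substantial binding to H1, DNA or unmodified histones. HP1 can recognise methylated lysine 26 of H1.4, but bacterially produced H1 lacks that mark. HP1γ also binds DNA weakly compared with HP1α, and at 0.5 μM its chromodomain will scarcely bind unmethylated H3 tails. A little may be carried down or remain in residual liquid, and your unmethylated arrays will show how much.

With H1, then, the new batch's core histones will be mainly in the pellet, at roughly 11–17 kDa, along with bound H1, which usually runs near 30 kDa. Any unbound H1 will remain soluble. HP1γ, at roughly 21–25 kDa, will be mainly in the supernatant, with only a background trace in the pellet, matching the unmethylated control. Without H1, both the arrays and HP1γ should stay largely in the supernatant for every batch, since tetra-nucleosomes are soluble in this low-salt, magnesium-free buffer.

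The telling comparison is between the H1-containing pellets. The good and new batches should have similar histone bands, but the good batch will bring down clearly more HP1γ.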